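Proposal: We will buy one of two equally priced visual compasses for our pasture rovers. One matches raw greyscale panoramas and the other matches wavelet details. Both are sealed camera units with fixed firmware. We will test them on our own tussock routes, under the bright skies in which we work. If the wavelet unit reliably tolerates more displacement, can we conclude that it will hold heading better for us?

Review: One contender drops a dominant background while extracting features, which makes the source of any gain ambiguous. Bright sky handicaps raw pixels, probably by emphasising nearby silhouettes, so wavelets can win through sky removal alone.

That misleads only someone who credits the encoding, or who could have improved the pixel method. You are choosing between whole units that you cannot alter, and any handicap in the test will also be there in service. So yes, the conclusion would hold. Compare the units as supplied, and buy the one that tolerates more displacement.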